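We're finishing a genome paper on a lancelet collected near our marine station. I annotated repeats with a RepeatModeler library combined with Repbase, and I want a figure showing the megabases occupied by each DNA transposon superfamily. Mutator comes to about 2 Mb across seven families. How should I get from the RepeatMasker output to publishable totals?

The usual route is to drop weak hits, merge fragments and sum by superfamily, but that never tests whether the superfamily names are right. Every hit inherits its consensus's label, so one wrong label moves a whole family into the wrong bar. Your RepeatModeler families may carry the same errors if they were classified against the same database. Mutator reports in lancelets have lacked transposase support, so begin with those seven.

1. Extract the consensuses and translate all six frames.
2. Compare them with trusted Mutator-like, hAT, P and other transposases, keeping your candidates out of the references.
3. Profile-align them to a curated Mutator DDE domain alignment. This is the deciding check: the catalytic triad and neighbouring conserved blocks must line up. Resolve doubtful but alignable cases with a maximum-likelihood tree.
4. Sum bases for passing families, plus those tied to them by shared termini and target site duplications.

Plot the remainder as unconfirmed. If all seven fail, write "none confirmed" and footnote the 2 Mb. Old elements can lose the domain, so don't claim absence.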